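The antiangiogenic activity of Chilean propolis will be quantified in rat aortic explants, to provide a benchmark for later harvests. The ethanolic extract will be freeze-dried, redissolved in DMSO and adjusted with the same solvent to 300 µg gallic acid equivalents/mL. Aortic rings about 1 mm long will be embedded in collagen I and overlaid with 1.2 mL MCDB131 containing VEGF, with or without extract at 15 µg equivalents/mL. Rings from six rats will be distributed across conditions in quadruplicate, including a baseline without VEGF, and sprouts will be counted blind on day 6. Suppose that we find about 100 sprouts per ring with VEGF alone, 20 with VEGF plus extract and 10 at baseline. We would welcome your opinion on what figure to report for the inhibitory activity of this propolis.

My first calculation is that sprouting falls by 80%, or by 80/90, about 89%, once I subtract the baseline. But if that benchmark later proved wrong, despite a good VEGF response and a low baseline, where would I look? I would look for something that entered only the extract wells, and that leads me to the solvent.

The stock contains 300 µg equivalents/mL and the medium 15, which is only a twentyfold dilution. Each 1.2 mL therefore contains 60 µL of DMSO, or 5% by volume. Even allowing for some dilution into the collagen, the rings sit in several percent DMSO for six days. Neither comparison group is described as receiving any, so those controls would look perfect whatever the solvent did.

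Could it account for a loss of 80 sprouts? I think it easily could. Five percent is about 0.7 M, and ten to fifty times the 0.1 to 0.5% usually accepted in endothelial cultures. Prolonged exposure at that level is expected to impair proliferation and migration severely and can kill cells. Propolis may well be antiangiogenic, but an inactive extract delivered this way could give much the same counts. Adding a 5% vehicle control would expose the problem, though it would probably leave too little sprouting to measure any further inhibition. Later harvests could also look reassuringly alike simply because they share the solvent.

I would therefore report no inhibitory figure for the propolis from these data. The 89% describes extract plus 5% DMSO, and the solvent probably explains much or all of it. I would redissolve the dried extract at 15 mg equivalents/mL to give 0.1% DMSO, or at least 3 mg/mL to give 0.5% if solubility is limiting. I would then match DMSO in every group, check ring viability and run a dilution series, using the baseline-corrected IC50 against VEGF plus vehicle as the benchmark.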